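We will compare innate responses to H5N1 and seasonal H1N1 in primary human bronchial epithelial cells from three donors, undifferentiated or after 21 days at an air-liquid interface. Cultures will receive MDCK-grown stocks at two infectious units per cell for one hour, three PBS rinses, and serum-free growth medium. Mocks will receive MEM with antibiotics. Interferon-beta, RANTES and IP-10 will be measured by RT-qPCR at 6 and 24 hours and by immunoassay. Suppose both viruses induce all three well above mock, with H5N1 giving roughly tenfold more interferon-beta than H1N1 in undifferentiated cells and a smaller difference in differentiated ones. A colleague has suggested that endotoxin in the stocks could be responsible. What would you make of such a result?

Your colleague's suggestion is possible in principle, because the MEM mock doesn't control for everything in an MDCK supernatant. For endotoxin to explain the result, though, both stocks would need enough to drive an interferon response, with considerably more activity in the H5N1 inoculum. Primary bronchial epithelial cells respond weakly to LPS, having little MD-2 and surface CD14, and serum-free medium supplies essentially no soluble CD14 or LPS-binding protein. Exposure lasts only an hour and is followed by three rinses, and clean cell-culture stocks usually contain little endotoxin anyway. What response these cells do make to LPS tends towards IL-8 and IL-6, whereas strong interferon-beta with RANTES and IP-10 is just what viral RNA sensing produces. I think endotoxin is a very unlikely explanation.

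I would give more thought to whether equal doses infect equal numbers of cells. A titre measured in MDCK cells needn't carry over exactly, and differentiation changes receptors, mucus and cell types. In undifferentiated cultures, infection would have to differ about tenfold to explain the gap through cell numbers alone, which seems unlikely at two infectious units per cell. A smaller difference could still contribute to the narrowing after differentiation. Nucleoprotein staining at the early time point and viral M-gene RNA from your existing samples would show how much.

I would take the result as a real, virus-driven response, with this H5N1 isolate inducing more interferon-beta than this H1N1 isolate, and the size of the difference depending on differentiation state. Agreement between RNA and protein across your donors would strengthen that reading, though it wouldn't extend it to all strains or establish disease severity. An endotoxin assay on the stocks is a cheap way to answer your colleague, but I wouldn't redesign the experiment or withhold the conclusion over it.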